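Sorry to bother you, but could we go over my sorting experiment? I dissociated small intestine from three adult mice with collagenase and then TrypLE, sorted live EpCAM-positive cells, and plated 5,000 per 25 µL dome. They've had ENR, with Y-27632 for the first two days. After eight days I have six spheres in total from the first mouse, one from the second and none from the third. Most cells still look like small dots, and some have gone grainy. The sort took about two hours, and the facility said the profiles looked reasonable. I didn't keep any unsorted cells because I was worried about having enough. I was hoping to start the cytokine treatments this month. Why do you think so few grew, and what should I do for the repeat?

Most likely they lacked Wnt. ENR suits crypts, which bring their own Wnt-producing Paneth cells, but single cells do poorly in it. Few EpCAM-positive cells are stem cells anyway, and the double digest and long sort probably added stress.

Next time, enrich crypts with cold EDTA, keep TrypLE to 5 to 10 minutes, and sort with a 100 µm nozzle into cold medium containing 10 µM Y-27632. Add 50% Wnt3a-conditioned medium or 3 µM CHIR99021 until spheres establish.

Plate sorted and unsorted cells with and without Wnt, plus intact crypts in ENR. Rescue by Wnt implicates the medium, growth only in unsorted cells implicates sorting, and growth only from crypts implicates digestion.

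Unless the cytokine work needs sorted cells, use crypt-derived organoids, which should be ready in about two weeks.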